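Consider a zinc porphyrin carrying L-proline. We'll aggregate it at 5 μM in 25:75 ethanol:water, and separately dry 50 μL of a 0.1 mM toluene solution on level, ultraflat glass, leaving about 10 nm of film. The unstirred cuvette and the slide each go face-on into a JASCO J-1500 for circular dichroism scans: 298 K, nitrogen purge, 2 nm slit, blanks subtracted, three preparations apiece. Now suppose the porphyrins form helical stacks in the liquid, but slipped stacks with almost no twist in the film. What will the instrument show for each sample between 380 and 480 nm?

I'll start with where the porphyrin goes. In 75% water, most should aggregate. Leftover monomer contributes little CD, because proline only weakly perturbs the ring. Some aggregate could settle or stick to the cuvette, but that would reduce the amplitude without changing the shape. Erasing the signal would take losing most of the material, which is unlikely in a fresh 5 μM preparation and would be obvious in the absorbance.

On the slide, the toluene leaves and all 5 nmol stays. That is roughly 4 μg, consistent with 10 nm over a few square centimetres. I estimate a Soret absorbance of order 0.1, so there is enough to see. Slipped stacking shifts that absorption, but exciton CD requires a handed arrangement of transition dipoles, which nearly untwisted stacks barely provide.

Could orientation create a false signal? Linear dichroism can leak into the CD channel, but it needs a net direction in the plane facing the beam. The unstirred liquid has none. A drop dried on level glass may have aligned domains or a radial rim, but these largely cancel across a central beam millimetres wide. Rings lying preferentially flat also look isotropic face-on. Coupling between linear dichroism and birefringence within domains can survive averaging, but it needs misaligned axes and falls roughly with thickness squared, so it should be small in 10 nm of untwisted material. Rotating and flipping the slide would check any surprising feature.

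I therefore expect the liquid to show a clear two-signed exciton couplet, possibly with extra lobes, crossing zero near the aggregate's Soret absorption at roughly 420–440 nm. Its sign will depend on the helix's handedness. The film should show a shifted or broadened Soret absorption but only weak CD, close to baseline and much smaller than the liquid's even after normalising for absorbance.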